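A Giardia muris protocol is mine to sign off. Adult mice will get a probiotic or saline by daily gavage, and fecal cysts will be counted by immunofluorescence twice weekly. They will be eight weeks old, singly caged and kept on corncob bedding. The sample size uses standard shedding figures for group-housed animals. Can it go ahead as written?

The numbers assume one way of living and the experiment uses another. Separation makes replicates cleaner on paper, but an infection develops in a host that responds to its surroundings, so the signal itself could change.

I know that it does with Cryptosporidium parvum in immunosuppressed mice: roughly 60% shed when alone, against about 95% in fours, and output drops steeply. Nobody knows why, so I can't assume that Giardia follows suit. If it does, sparse cysts in the saline arm could hide a working probiotic.

I won't sign yet, given that isolation could weaken the control infection. I'll specify four marked mice per cage, separated for only about ten minutes to collect pellets, with whole cages randomized and the sample size corrected for clustering. If the team wants single cages, I'll ask first for an untreated pilot under both arrangements, which should show whether lone mice shed reliably enough.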